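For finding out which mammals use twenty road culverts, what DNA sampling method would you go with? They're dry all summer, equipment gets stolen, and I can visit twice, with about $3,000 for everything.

I'd swab the culvert surfaces and send the samples for mammal metabarcoding. DNA lasts well in dry shade, and you leave nothing to steal.

- Visit in midsummer and again before the rains.
- Wipe the floor and lower walls a few metres inside both ends with damp sterile gauze, pooling by culvert and changing gloves between culverts.
- Store in Longmire's buffer, and take two field blanks per visit.
- Request 12S or 16S in triplicate with a human blocker. Get a quote first, since $50 each for 44 samples leaves $800 for supplies and travel.

Collect scats separately, as they help with carnivores. If you need evidence of recent use, hang plain dry cotton gauze inside and collect it two weeks later as your second visit, though it can also catch DNA blown in from outside. Ask the lab to extract it with a tissue kit such as DNeasy Blood & Tissue.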